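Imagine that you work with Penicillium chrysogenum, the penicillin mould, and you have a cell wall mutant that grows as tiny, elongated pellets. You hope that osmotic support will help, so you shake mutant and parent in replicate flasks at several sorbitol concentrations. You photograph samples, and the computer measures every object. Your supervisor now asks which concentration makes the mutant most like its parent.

Many of you would reach for the morphology number, so let us write it out: MN = 2√A × S / (√π × D × AR). A is area, D is the longest diameter, and AR is aspect ratio. S is solidity, the fraction that the pellet fills of an imaginary rubber band stretched around it. Substitute an ellipse and you get approximately (S/AR)^1.5. Notice that size has vanished.

Now picture recovery. A pellet whose hyphae are all stunted resembles a clipped hedge. Let healthy shoots emerge here and there, and the rubber band spans empty space. Solidity falls. Meanwhile the pellet grows rounder, so aspect ratio falls as well. When they fall in equal proportion, your score reports that nothing happened. Solidity by itself may report harm, and it will drag any combined distance in the same direction.

So what do you do? First, draw a separate graph against sorbitol for each of those five quantities, showing flask averages for both strains.

Second, account for growth outside pellets. Inspect the outlines, choose area limits for debris, dispersed mycelium and pellets, and express pellet area as a percentage of all fungal area. Dilute or exclude mats, which masquerade as pellets.

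Third, find how far each measurement lies from the parent at that concentration, and compare each concentration with the next. Your intervals come from flasks.

Fourth, and please underline this, look down the microscope whenever the graphs disagree. Decide whether a ragged outline is healthy growth, damage or a software mistake. Our hedge picture rests on a little visual evidence from Aspergillus, and Penicillium may differ.

Fifth, rank by the gaps in diameter, aspect ratio and percentage pelleted. Area would count size twice, and solidity earns a place only if you have seen it track recovery. Own up to ties, contradictions and defects that persist.

Sixth, grow young hyphae on agar and ask whether their length, and length per branch, support your ranking.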